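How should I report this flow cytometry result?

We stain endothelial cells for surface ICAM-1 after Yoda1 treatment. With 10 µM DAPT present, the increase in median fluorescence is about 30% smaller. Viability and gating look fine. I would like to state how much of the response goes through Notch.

Calling it 30% Notch dependent could credit Notch with the effect of weaker stimulation. That DAPT dose can lower Yoda1-evoked calcium entry by around a third, though evidence across systems is thin. Measure calcium under your dosing conditions and calculate 1 − (area with DAPT / area with vehicle), using traces corrected for baseline and no-Yoda1 controls. Then repeat the staining with the ADAM10 inhibitor GI254023X at 5 µM, confirming that it blocks Notch1 cleavage and preserves calcium. Infer pathway involvement only if a calcium-sparing block also shrinks the response.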